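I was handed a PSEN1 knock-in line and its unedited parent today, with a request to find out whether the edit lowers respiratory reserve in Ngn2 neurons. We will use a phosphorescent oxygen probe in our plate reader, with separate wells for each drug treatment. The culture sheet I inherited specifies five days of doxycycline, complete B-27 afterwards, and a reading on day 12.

The natural thing would be to follow the sheet and trust the isogenic pair to reveal any difference. But matching the genetic background will not help me if the supplement's antioxidants are compensating for the edit. I could get a very tidy false negative.

So my main condition will be 2% B-27 minus antioxidants for both lines, beginning on day 5 and replaced every three days. I also need a later plate. Our cassette lacks miR-9/9* and miR-124, with which the loss can be visible at day 12, so I must go to day 20 before believing a negative.

At both ages I will collect oxygen consumption rates from untreated, FCCP-treated and rotenone/antimycin-treated wells. After subtracting the inhibited rate from the other two, I will divide FCCP by untreated. Nuclear counts and maturation staining should flag death or lagging development.

Other groups have had uneven results, and the thin evidence comes from non-isogenic lines. I will keep complete-B-27 wells alongside and estimate the effect myself. At most, I can claim that the edit makes neurons vulnerable when given less antioxidant help.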